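Reading quickly, I'd blame a bright reporter on a feeble silencing hairpin. These RNAs are judged by dimming a fluorescent gene joined to their target, but distant target sites tend to stay brighter, perhaps because the RNA folds differently or keeps being translated after cutting.

I could equally mistake high fluorescence anisotropy for abundant protein. The assay detects a probe's slowed rotation on binding, yet nucleic acids in a cell extract raise it without any target, probably through viscosity. Each readout has a second input, which gets booked as the first.

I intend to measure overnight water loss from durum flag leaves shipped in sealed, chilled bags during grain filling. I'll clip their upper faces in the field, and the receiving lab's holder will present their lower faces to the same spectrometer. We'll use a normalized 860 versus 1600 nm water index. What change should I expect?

Something besides time changes between my two readings, and subtraction will fold its effect into the answer. Face enters my index as distance enters the reporter and nucleic acid enters the binding signal, though the mechanisms differ. I expect to underestimate the loss, or even to see leaves apparently gain water in a sealed bag.

That direction is particular to the leaf. Wheat's underside is brighter in the near-infrared and darker at 1600 nm, probably from structure or composition, so it scores wetter. The strong water bands would have suggested the opposite. I'll have the lab turn the leaves over so that both readings use the upper face. I'll also scan a subset on both sides to size the bias, and weigh those leaves before and after shipping.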